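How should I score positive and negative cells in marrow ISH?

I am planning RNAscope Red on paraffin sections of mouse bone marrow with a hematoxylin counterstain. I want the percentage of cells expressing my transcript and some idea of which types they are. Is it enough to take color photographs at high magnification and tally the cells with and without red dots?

That tally could miss many positive cells. With Tgfb1 and RNAscope 2.5 Red in decalcified, paraffin-embedded mouse marrow, brightfield makes expression look largely confined to megakaryocytes. However, the red product fluoresces, and under a mercury lamp with a TRITC filter the same slide shows signal in most cells. For another transcript, that is good reason to check your apparent negatives. You need a widefield fluorescence microscope, but no extra stain.

1. Include matched sections with a negative probe, such as dapB, and a positive-control probe. The first measures autofluorescence and nonspecific deposit, and the second tells you whether the RNA survived processing.
2. Photograph a field in brightfield to capture morphology.
3. Without moving the stage, photograph it through a TRITC/Cy3 filter. Expose long enough to see weak dots, and take a second, shorter exposure if the strongest cells saturate.
4. Look in the green channel too. Red blood cells and bone glow on their own, so be suspicious of anything that appears in both channels or forms a diffuse haze.
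5. Photograph the negative-probe section with exactly the same settings.
6. As a starting point for counting, overlay each image pair, draw cell outlines from brightfield and count the fluorescent dots inside them. Treat the control images the same way.
7. Set your cutoff from the negative control, for instance at a dot count reached by fewer than 1% of its cells. Only cells that pass count as expressing.
8. Label the remaining cells "not detected", provided the positive control worked.
9. Report percent positive and signal strength separately for each cell type, because the brightest population need not be the only source.

Keep your color photographs for deciding what each cell is, and take your percentage from fluorescence scored against the negative control.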